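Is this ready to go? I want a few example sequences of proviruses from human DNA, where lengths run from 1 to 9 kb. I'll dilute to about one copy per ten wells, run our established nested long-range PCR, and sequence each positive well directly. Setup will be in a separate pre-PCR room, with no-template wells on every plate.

Best answer: Carryover is what most people would ask about, and your separate room and blanks cover it.

A wide range of lengths and many cycles can suggest that the quickest products will crowd out the rest. For that, they must share a reaction. When dozens of tagged proviruses do share one, four ten-cycle rounds with bead cleanups and one-third transfers retain the long ones far better than compounded guesses predict.

At your dilution, about 95% of occupied wells hold a single template, so a long provirus almost never has a rival. Long copies may still amplify less reliably, but you want examples and aren't estimating frequencies. Run your nested PCR unchanged and sequence the positives.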